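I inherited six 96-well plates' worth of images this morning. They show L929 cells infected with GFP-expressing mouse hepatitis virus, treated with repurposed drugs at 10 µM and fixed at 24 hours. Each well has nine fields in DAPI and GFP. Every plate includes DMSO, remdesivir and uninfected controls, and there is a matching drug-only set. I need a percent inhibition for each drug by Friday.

My first thought was to call a nucleus infected if it sits in green cytoplasm. But this virus fuses and kills L929 cells, and GFP peaks at around 20–24 hours before dying cells rapidly lose it. Some attached syncytia may already be dark. I would count all their nuclei as uninfected, and a check for cell loss could miss the mistake. DMSO wells would probably be undercounted most, hiding real inhibition.

I therefore need a syncytium mask that owes nothing to GFP.

1. I will segment DAPI nuclei, relaxing the upper size limit so that clumps survive.
2. I will join close neighbours with CellProfiler's SplitOrMergeObjects and keep clusters above a size cutoff. This deserves most of my time. The settings must recover syncytia I mark by hand, dark ones included, and find almost nothing in uninfected wells of equal density.
3. I will set the GFP threshold from uninfected wells and measure the positive area.
4. I will tabulate nuclei, GFP area, syncytium count and cluster area per imaged area. Cluster area matters because two syncytia can become one.
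5. I will score the fraction of nuclei inside either mask, without double counting, and check it against the images. If packed nuclei will not separate, I will use DAPI area throughout.
6. For each infection measure, I will calculate 100 × (DMSO − drug) / (DMSO − uninfected) from that plate's control means.

The size of the bias is not established, so I will overlay the masks and record the share of syncytia without GFP in each condition. Remdesivir should lower both signals and preserve cell number, and I want the same from any hit. The drug-only set will show whether a compound clumps or kills cells by itself.

Anything that detached is beyond recovery. Before we repeat this, I will request a GFP, brightfield and Annexin V time course so we can fix at or just before peak fluorescence.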